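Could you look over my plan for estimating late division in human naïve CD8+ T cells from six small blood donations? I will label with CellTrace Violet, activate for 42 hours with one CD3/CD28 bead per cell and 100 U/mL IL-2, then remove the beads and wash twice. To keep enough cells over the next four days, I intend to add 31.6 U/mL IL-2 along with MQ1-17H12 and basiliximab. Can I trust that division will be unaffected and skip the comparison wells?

Keep the IL-2, and keep the comparison too. With those blockers, your dose improves survival in strongly activated human naïve cells without detectably extending division. That is clearest for CD4+ cells, however, and yours are CD8+. Supplemented wells alone cannot show you whether division has shifted.

Split the washed cells three ways. Give one portion 5 µg/mL MQ1-17H12, 1 µg/mL basiliximab, and 31.6 U/mL IL-2. Give the second only the antibodies, seeding enough wells to get a readable late profile despite the extra death. Leave the third in plain medium to see division with the cells' own IL-2 available.

Harvest daily with counting beads. For each generation i, calculate C_i by dividing the live count by 2^i. Plot ΣC_i for survival and Σ(i × C_i)/ΣC_i for mean division number.

You are looking for higher late totals than under blockade alone, with overlapping division curves. If the supplemented cells divide further, try a lower dose first. If the curves overlap, take your late estimates from the supplemented wells.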